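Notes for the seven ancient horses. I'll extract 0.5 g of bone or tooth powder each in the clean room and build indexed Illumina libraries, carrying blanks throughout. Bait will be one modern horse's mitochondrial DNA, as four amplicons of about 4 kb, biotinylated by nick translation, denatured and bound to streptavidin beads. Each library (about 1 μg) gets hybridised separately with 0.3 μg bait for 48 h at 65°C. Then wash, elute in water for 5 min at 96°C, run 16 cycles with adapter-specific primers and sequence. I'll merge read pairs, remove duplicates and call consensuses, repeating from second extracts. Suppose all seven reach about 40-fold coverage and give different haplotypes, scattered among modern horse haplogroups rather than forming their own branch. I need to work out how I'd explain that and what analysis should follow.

Let's begin with the modern horse DNA we deliberately add, since the ancient sequences look modern. Heating to 96°C in water will release some bait, and it may well outnumber the captured molecules. But it has no adapters or indexes, so it cannot amplify exponentially with our primers. To become a read, bait sequence must be copied onto an incomplete library strand and then acquire the other adapter through a second template switch. That can happen, but should be rare with short inserts that are easily copied in full.

How common would it need to be? At 40-fold coverage after duplicate removal, chimeras would have to supply around half the reads at a site to change its consensus. They would also pull every sample towards the same bait haplotype. Seven different haplotypes across the tree, if reproduced from second extracts, are the opposite of that pattern. We can sequence the bait and count its alleles wherever each horse differs, which gives us a direct upper bound on carryover.

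Could damage create the differences? Deamination produces scattered C-to-T and G-to-A changes, mostly near read ends. At this depth it should rarely alter a consensus, and it would not assemble the linked variants that define known haplogroups.

So we take the result as real. The likeliest explanation is that the major maternal lineages predate domestication, and that domestic herds incorporated many mares from a diverse wild population. We would therefore not expect ancient horses to form their own branch. After confirming short fragments, terminal damage and clean blanks, we align the consensuses with modern, Przewalski's and other ancient horses, masking the control-region repeats and using donkey as an outgroup. We then build a maximum-likelihood tree and, with sample ages, a tip-dated Bayesian tree to test whether the splits precede domestication. Claims about overall ancestry would need nuclear data.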